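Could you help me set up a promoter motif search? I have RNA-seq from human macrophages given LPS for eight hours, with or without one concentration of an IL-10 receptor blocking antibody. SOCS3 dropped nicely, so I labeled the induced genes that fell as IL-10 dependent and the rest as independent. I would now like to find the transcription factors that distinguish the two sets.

The standard move is to compare the two lists directly, but yours may partly sort genes by their sensitivity to IL-10. A gene that saturates at low doses can stay fully induced under blockade that lowers SOCS3. It would enter your independent set and distort the motif search, so secure the labels first.

1. Profile an IL-10 dilution series at eight hours, going low enough that the most sensitive genes reach baseline.

2. Pick an IL-10 challenge that fully induces those genes and covers plausible exposure in your LPS cultures. Titrate the antibody until those same genes stay near baseline without toxicity. This is the decisive step.

3. Sequence vehicle, LPS and IL-10 samples, each with and without that antibody dose.

4. Call an unchanged gene receptor independent only if its own induction by IL-10 was blocked. Mark genes lacking that evidence as unresolved, noting separately those that never responded to IL-10 alone.

5. Check key assignments by IL-10 knockdown, measuring the protein in lysate and medium, since a remnant may suffice.

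Then search for motifs using only the resolved genes.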